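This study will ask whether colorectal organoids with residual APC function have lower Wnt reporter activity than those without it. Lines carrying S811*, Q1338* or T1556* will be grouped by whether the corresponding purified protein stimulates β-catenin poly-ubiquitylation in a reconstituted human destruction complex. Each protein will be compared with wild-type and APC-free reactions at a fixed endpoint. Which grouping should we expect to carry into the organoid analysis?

We expect Q1338* and T1556* to form the residual-function group, with S811* classed as nonstimulating. An endpoint with fully active kinases could put all three in the nonstimulating group, since partly active truncations show no clear gain over APC-free reactions. That error would erase the contrast the organoid analysis requires.

Assignments will therefore come from reactions with GSK3 partially inhibited. A CHIR-99021 titration, including vehicle, will compare wild type with no APC, and the selected dose will be applied to all compared reactions. The planned setting is 5 µM for 30 minutes, with ATP at 5 mM and AXIN1-kinase complex at 150 nM. Negative controls will omit that complex.

Stimulation will be the poly-ubiquitylated fraction of β-catenin divided by the corresponding APC-free fraction. We anticipate values near six for wild type, three for both longer truncations and one for S811*. These magnitudes may be drug-specific and will not be treated as cellular activities. We will enter only the two categories into the reporter analysis, pooling Q1338* with T1556*.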